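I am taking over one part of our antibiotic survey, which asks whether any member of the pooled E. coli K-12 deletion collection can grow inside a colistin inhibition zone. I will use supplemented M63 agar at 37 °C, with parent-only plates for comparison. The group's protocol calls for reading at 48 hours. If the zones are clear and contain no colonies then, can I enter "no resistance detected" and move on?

Before entering a negative, I should ask whether colonies could still be on their way. That is a real concern with sulfacetamide and sulfamethoxazole in this assay. Mutants resistant to those drugs show up late, so their plates are held for seven days before an empty zone counts as a result.

My drug is colistin, which is not a sulfonamide. With laboratory E. coli on this medium and at this temperature, a colistin zone that is empty at 48 hours is still empty after a week. Five more days would only take up incubator space.

I will follow the protocol as written. I will spread library and parent at the same density, apply the drug and read both at 48 hours, checking that the lawn has grown well outside the zone. Any colonies inside will be picked and retested. If there are none, I will photograph the plates, enter "no resistance detected" for this library under these conditions, and start on the next drug.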